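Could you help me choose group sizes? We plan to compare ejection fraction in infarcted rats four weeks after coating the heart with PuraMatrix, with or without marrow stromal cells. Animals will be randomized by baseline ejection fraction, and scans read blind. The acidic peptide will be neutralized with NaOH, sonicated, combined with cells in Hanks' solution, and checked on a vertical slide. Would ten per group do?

Unequal starting injury is the usual concern, but your randomization addresses it.

Any power calculation assumes that the treatment stays where you put it, and yours is solidified and broken up before it arrives. Fragments of a prematurely set material probably cannot knit into a continuous layer, however well they cling to something motionless.

With PuraMatrix, base causes clumping and extra cell death. Sonicating rescues the cells, but gives a material that passes your slide check and is nearly gone from the heart in an hour. Your groups would probably differ little, and you could dismiss a useful therapy. More rats won't repair that.

Leave the peptide unneutralized. For each heart, make 26 µL of 2.5% stock up to 40 µL with concentrated sucrose, to about 10% sucrose. At the operating table, mix in a million cells in 40 µL Hanks' solution. This gives 0.8% peptide at pH 4–5, which the cells withstand for an hour. Verify one-hour retention of labeled cells in a few closed-chest animals, then size the groups from your echo variability and the smallest improvement that matters.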